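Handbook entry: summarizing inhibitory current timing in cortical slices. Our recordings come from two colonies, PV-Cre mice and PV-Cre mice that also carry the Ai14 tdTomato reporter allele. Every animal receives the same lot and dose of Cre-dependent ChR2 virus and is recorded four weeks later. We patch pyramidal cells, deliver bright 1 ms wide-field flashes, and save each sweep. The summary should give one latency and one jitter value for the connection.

1. Check what supplies ChR2. When a reporter allele supplies it instead of a virus, currents can start later with similarly low jitter, so latencies must be kept separate. Ai14 supplies only a fluorescent marker, and both colonies get ChR2 from the same virus, so pool them as usual.
2. Measure from flash onset to current onset in single sweeps, because averaged traces hide variability.
3. Calculate each cell's mean latency and its standard deviation, which is its jitter. Summarize both across all cells, since there is no route offset to allow for.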